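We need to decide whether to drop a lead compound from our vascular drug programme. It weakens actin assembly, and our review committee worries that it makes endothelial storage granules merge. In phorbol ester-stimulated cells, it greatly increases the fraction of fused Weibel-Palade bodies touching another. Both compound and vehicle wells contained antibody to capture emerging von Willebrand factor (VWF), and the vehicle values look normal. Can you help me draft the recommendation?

Defer the decision, because the merging may require your capture antibody. Actin disruption alone can leave granules open for minutes without extra cumulative fusion. With antibody trapping VWF too, it rises sharply, probably through stalled clathrin-mediated retrieval. Normal vehicle values cannot exclude this.

Cross compound and vehicle with antibody present or absent during stimulation, then label unpermeabilised cells after fixation and rescore. Base your recommendation on compound minus vehicle without antibody, since evidence from cytochalasin may not transfer. If the increase vanishes, merging is no reason to drop it, though slowed release needs separate assessment.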